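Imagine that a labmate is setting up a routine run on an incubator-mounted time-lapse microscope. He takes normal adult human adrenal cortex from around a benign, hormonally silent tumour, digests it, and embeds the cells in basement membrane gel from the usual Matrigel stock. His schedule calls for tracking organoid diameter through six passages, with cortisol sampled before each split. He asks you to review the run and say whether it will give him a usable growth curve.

A growth curve across passages requires cells that carry over, and most adult human adrenocortical cells do not carry over from Matrigel, where they grow adherently. He would be filming a dwindling culture. The same cells in suspension build cortisol-secreting organoids that tolerate passaging. He should make 24-well plates non-adhesive with 1.6% Pluronic F-127 in PBS (2 hours, room temperature, two PBS washes) and load 30,000 cells per well in growth medium alone. Since proliferation drops markedly after about passage three, I recommend imaging free-floating cultures and ending the expansion run there.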